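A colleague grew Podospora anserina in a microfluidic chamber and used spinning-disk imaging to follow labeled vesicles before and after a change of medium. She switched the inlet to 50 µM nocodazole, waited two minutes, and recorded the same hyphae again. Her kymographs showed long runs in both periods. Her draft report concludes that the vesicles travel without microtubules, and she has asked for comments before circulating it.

The conclusion is premature, because nothing shows that the microtubules disappeared. Perfusing for two minutes is an acute treatment, just like mounting in the drug, and her concentration is one used for budding yeast. Rapid depolymerization in Podospora can demand about seven times as much, around 350 µM, with bundles still present at half that. Those bundles could account for the runs.

She should load a fluorescent tubulin strain and perfuse separate chambers with doses rising about twofold from 30 to 350 µM, preserving her flow rate, hyphal type and waiting time. This check matters all the more because results are inconsistent between labs and her chamber may behave differently from a slide.

A 33 mM stock in DMSO reaches the highest dose at 10.5 µL per mL of final medium, or roughly 1.1% solvent. She should mix it just before perfusion and watch for crystals.

She can then repeat the vesicle recordings at the lowest dose that eliminates bundles, ideally viewing tubulin simultaneously, with an equivalent DMSO switch as the control. If the runs stop, restoring drug-free medium will help distinguish reversible arrest from damage.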